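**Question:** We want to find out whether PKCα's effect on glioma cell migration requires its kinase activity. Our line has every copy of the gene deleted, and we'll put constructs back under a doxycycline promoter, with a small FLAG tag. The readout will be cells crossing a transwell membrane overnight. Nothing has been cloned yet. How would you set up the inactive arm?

**Best answer:** Most people would worry about leftover endogenous kinase masking the result, but your complete deletion takes care of that.

I'd think harder about the assumption that you can subtract exactly one ability from a protein. Abilities rest on shared structure, so removing one often costs another, and the entire defect is then put down to the first. In a horse virus, a mutation used to stop the RNA export protein Rev from clustering also hinders its entry into the nucleus. Export fails even for RNAs that need little clustering.

For you, the intended loss is catalysis, and the unintended one could be a shape that binding partners recognise. Migration would then seem to require phosphorylation when it doesn't.

PKCα D463N is the tempting choice, since it looks conservative and is properly primed. But it binds ATP over 1,000-fold more weakly than wild type, against about 100-fold for the equally inactive D463H, and it is D463H that can mimic or exaggerate wild type in cells. The link to ATP is unproven and other labs' findings are mixed, so verify this in your cells.

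Clone both, alongside wild type and empty vector. Titrate ATP against the purified proteins, and follow degradation and Triton partitioning after 0, 4 and 24 hours of 500 nM PMA. Adjust doxycycline to equalise protein levels, and give most weight to the mutant regulated like wild type. If both fail to restore migration, corroborate with acute inhibition before claiming a catalytic requirement.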